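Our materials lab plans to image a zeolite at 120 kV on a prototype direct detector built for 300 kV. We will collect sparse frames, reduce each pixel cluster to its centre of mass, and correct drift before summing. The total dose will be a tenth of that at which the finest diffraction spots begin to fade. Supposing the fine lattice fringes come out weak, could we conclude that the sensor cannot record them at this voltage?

Best answer: Beam damage is everyone's first thought with zeolites, but your dose is well below the onset of fading.

I would look instead at the step where a patch of signal becomes one average position. That average finds the source when the patch is balanced around it. If the patch trails off to one side, even a faint trail shifts the answer, because distance gives it leverage.

Your patches are the pixel clusters, and their sources are the electrons' entry points. Misplaced electrons wash out the closest fringes first, so you could end up blaming the sensor for detail lost in software.

In cryo-EM at 120 kV, the brightest pixel locates events of five or more pixels clearly better than the centre of mass, probably because backscattering leaves a weak tail of charge. Sharing the count evenly across the event is better still. This is known for one detector model, so it is only a suspicion for your prototype.

To settle it, save the raw frames and sort the events by size. Compare the classes at equal counts, with the same drift correction, and find the size at which agreement between independent half-sums drops sharply. Start with five pixels as the cutoff. Keep centroids below it, and give each pixel of a larger, N-pixel event 1/N of a count. Then compare against plain centroids using all events. If placement is part of the trouble, the fine fringes should stand higher above the noise.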